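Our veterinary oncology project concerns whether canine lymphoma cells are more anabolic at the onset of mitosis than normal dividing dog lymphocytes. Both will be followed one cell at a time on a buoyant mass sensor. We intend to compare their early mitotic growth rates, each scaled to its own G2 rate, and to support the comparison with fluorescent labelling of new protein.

An apparent tumour advantage might reflect solute uptake during mitotic swelling, which stronger protein labelling would not exclude. We will therefore weigh and label each cell type in both vehicle and the swelling inhibitor EIPA, titrating from 10 µM until swelling is suppressed without slowing G2 growth. We will compare biosynthesis using the inhibited rates only if EIPA leaves translation unaltered in both types. Any excess it removes will then be termed swelling-associated. If translation declines, we will leave the cause open. Evidence for this control is slight, so each type requires its own validation.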